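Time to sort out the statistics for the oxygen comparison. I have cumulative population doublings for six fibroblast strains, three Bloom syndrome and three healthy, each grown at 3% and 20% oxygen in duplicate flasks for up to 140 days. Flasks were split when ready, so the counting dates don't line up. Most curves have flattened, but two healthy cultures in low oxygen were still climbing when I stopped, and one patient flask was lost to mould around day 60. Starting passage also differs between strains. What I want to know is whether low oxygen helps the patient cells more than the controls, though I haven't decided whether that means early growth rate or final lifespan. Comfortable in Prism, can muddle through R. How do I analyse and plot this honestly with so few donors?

Treat the donor as your unit, giving three per group, and compare each strain's response to oxygen. I'd make early growth rate the primary outcome, because lifespan is unfinished in two cultures and depends more on starting passage. State that you chose it after collecting the data.

Fit a line to each flask's cumulative doublings against actual days, using a common, roughly linear window, perhaps the first 30 to 40 days. The dates needn't match, and the mouldy flask can contribute its counts from before contamination. Average the duplicate slopes, then subtract the 20% value from the 3% value for each strain. In Prism, compare these differences between groups with Welch's t test, emphasising the estimate and 95% confidence interval. A nonsignificant result will be inconclusive, and Mann-Whitney cannot reach significance with three per group. Check ratios too, since slower strains may gain more proportionally.

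Report doublings gained during the experiment descriptively, listing starting passages, as you have too few donors to adjust for them. The two growing cultures give lower bounds, and treating them as finished would exaggerate any patient advantage.

Plot six panels with identical axes, showing every flask coloured by oxygen and marking the lost and unfinished cultures. Add a dot plot of the six oxygen effects, which directly addresses your question.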